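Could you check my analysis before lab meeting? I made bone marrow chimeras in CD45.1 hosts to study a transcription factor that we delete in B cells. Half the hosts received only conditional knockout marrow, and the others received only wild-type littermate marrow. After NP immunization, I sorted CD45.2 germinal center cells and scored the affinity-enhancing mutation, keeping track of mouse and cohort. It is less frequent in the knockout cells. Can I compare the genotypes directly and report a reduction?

A hasty conclusion from chimeras can blame the knockout for what is really a gain in wild-type cells. That happens when both populations share an animal and competition changes the selection of the wild-type partners. Such designs need parallel wild-type:wild-type mixes to show which side moved. Your hosts each received one kind of marrow, however, so your control cells never competed with knockout cells. Go ahead with the direct comparison.

For each mouse, divide the number of sequences carrying the mutation by the number of readable sequences of the relevant heavy chain gene. Plot those frequencies by genotype. Then estimate knockout minus control with a confidence interval, entering cohort as a block. Use mice as your replicates, because sequences from one animal can be clonally related. If sequencing depth varies widely, a binomial model with a random effect for mouse will account for it.

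If the interval lies below zero, report that deleting the factor in B cells lowers the frequency of this mutation at the time you sampled, and give the estimated size.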